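On a follow-up GoldenGate array of Atlantic cod SNPs predicted from 3' ESTs, contigs that previously gave a monomorphic result yield fewer markers than contigs whose assay failed. A second SNP from a failed contig gives a polymorphic marker about half the time, much like one from an untried contig, although its assay fails slightly more often. From a monomorphic contig, expect a marker about a third of the time. Treating both results as equally bad therefore either discards good candidates or spends about three assays per marker where two would do.

A possible, untested explanation is that failure is local to the oligo site, whereas the same erroneous reads or rare haplotype support several predicted SNPs on a contig. Alternatively, a monomorphic result may simply mark a shallow contig where every candidate has weak read support. The average ranking holds either way.

Start with candidates that have at least four reads and a minor allele frequency above 25%, and sort their contigs by earlier result. Fill the array from untried and previously failed contigs, giving them equal priority and choosing a different SNP on each failed contig. Budget about two assays per marker. Use monomorphic contigs last. If you need those genes, they are still worth trying at about three assays per marker. These budgets don't cover candidates hand-picked by annotation, which take nearer four.

The pattern is known for one cod array, scored in the discovery populations and nearby ones. It isn't established for other species or platforms, deep RNA-seq or genomic discovery, or third attempts on a contig.

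In another system, use existing genotypes or your next array to compare markers per assay from failed, monomorphic and untried contigs. Each comparison needs roughly 150 assays per group, or scatter can hide the gap. If yields are similar, ignore history. Retry failed contigs if they match untried ones. If monomorphic contigs lag, compare again after matching depth, minor-allele read count and design score. This shows whether history adds information, but not why. If the gap remains, keep them last. If it disappears, rank by those measures.

Choosing by read support and design score remains right on a first array, where there is no history. A SNP already confirmed as polymorphic in your target population needs no penalty for a monomorphic neighbour. Nor does such a SNP count against its contig because it is monomorphic in a distant population. Otherwise, give your slots to untried and failed contigs first, and use monomorphic contigs only for genes you need or space left over.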